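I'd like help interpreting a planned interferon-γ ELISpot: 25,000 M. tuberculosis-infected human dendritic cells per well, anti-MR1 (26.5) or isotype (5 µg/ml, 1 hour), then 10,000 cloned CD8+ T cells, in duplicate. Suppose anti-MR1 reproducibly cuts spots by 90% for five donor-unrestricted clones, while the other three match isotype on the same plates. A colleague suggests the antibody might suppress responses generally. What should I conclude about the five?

Each spot marks a T cell that secreted enough interferon-γ to be captured and stained. Spots could therefore disappear because recognition was blocked, or because the antibody harmed dendritic cells, suppressed T cells or interfered with detection. The isotype controls for adding immunoglobulin, but not for something peculiar to the 26.5 preparation.

The other three clones address that gap. They share the same dendritic cells, antibody, plates and detection reagents. If MR1 played no part, general suppression strong enough to remove 90% of spots should reduce their responses too. It would instead have to nearly silence five clones, reproducibly, while sparing three, which is implausible.

Saturation could conceal some inhibition, since 10,000 cloned cells can produce confluent spots. However, hiding a tenfold fall would require heavily overloaded wells, which would be obvious on inspection. With countable spots, that concern falls away.

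The five clones should be considered MR1-restricted in their recognition of infected dendritic cells, which also fits their donor independence, because MR1 is nearly invariant between people. The three unaffected clones already answer the colleague's objection. The experiment does not identify the ligand or establish that the five carry a canonical MAIT receptor.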